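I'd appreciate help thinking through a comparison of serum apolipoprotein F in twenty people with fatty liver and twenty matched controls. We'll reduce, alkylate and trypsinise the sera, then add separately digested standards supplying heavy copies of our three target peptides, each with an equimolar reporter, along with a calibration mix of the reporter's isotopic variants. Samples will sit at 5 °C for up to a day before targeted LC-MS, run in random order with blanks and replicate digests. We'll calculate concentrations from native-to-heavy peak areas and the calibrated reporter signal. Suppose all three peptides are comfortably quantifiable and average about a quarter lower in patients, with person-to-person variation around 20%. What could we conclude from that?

Your heavy peptides enter after the serum has been digested, so they correct for later losses and ionisation differences, but not for incomplete release of peptides from native ApoF. That could make the absolute concentrations somewhat low. To create your group difference, though, digestion would have to be about a quarter less efficient specifically in patients, and similarly so for all three peptides. That is unlikely in reduced, alkylated sera processed alike, and a shared shortfall cancels in the comparison.

With 20% variation and twenty people per group, the standard error of the difference is roughly 6%. A 25% reduction is about four standard errors, with a rough 95% confidence interval of 12–38% lower. For the formal test, combine the peptides and replicate digests into one value per person, retaining the pairing if controls were individually matched.

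You could conclude that serum ApoF is about a quarter lower in your fatty liver group. That is a convincing association, although it doesn't establish cause, and individual patient and control values will overlap.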